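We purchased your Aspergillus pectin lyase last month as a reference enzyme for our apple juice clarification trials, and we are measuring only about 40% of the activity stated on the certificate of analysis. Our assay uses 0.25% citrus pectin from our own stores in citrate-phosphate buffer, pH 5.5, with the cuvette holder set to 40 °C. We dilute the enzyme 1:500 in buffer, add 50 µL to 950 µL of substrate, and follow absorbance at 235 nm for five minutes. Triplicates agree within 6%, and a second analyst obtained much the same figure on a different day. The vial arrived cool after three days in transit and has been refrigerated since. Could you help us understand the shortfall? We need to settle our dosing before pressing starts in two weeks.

The likeliest explanation is a difference between your citrus pectin and the substrate used for the certificate. Pectin lyase needs highly methyl-esterified stretches, so an ordinary citrus pectin can give a much lower rate with fully active enzyme. Your agreement between analysts points to a systematic difference like this.

Please compare your method with the certificate's, particularly the degree of esterification, substrate concentration, pH and unit definition. For micromolar units, the usual extinction coefficient is about 5,500 per molar per centimetre, but some methods define units directly by absorbance change. Then run your pectin beside the specified one, both freshly prepared, under the certificate conditions. If none is named, use one at least 85% esterified. Recovering the stated activity would clear the vial.

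In the same run, try a fresh dilution containing 0.1 mg/mL BSA to limit adsorption, prewarm the substrate to 40 °C, and check that halving the enzyme halves the initial rate. Transit damage is less likely given the cool arrival, but if activity remains low, send us the lot number and traces so we can look into a replacement.

For pressing, base your dose on a trial in your own juice, whose pH is well below 5.5. Test 0.5, 1, 2 and 4 times your planned dose against an untreated control at process temperature and contact time, choosing the lowest that passes your turbidity and alcohol precipitation tests.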